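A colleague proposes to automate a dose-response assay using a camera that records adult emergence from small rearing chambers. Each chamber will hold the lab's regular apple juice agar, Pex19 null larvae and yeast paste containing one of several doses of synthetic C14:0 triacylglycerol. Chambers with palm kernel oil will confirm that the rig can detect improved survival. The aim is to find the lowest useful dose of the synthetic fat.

Fill every chamber with agar that contains no nipagin. The regular recipe includes this antifungal, and in these mutants it hides rescue by synthetic C14:0 fat. The camera could count perfectly and still report no benefit at a dose that works. Palm kernel oil rescues on the regular medium, so the proposed validation would pass regardless.

Cast fresh bases from 2% agar, 2.5% sucrose and 25% apple juice. Prepare the paste with 42 g of yeast per 10 ml of tap water, and build the dose series around 5%. Allow five chambers of 25 first-instar larvae per condition, with the chamber as the replicate.

Keep the oil, and add a zero-dose mutant group on the same agar as the reference for the curve. Healthy larvae should receive every diet, so that harm at any dose becomes visible. Inspect the chambers for microbial growth, and save those observations and the recipe with the images.

With the agar changed and these controls added, the dose series should proceed.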